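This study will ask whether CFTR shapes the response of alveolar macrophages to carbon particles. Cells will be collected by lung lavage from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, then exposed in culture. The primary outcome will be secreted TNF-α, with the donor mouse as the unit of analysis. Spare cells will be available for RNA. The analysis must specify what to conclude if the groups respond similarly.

This strain's human CFTR transgene is expressed in cultured bone marrow-derived macrophages, and expression appears to extend to alveolar macrophages. We will therefore assume that the lavaged macrophages express it. Genotyping and mouse-specific RT-PCR cannot overturn that assumption.

Before analysing TNF-α, we will run RT-PCR on DNase-treated alveolar macrophage RNA from both groups together, with primers detecting both species' CFTR, and sequence the products. Human sequence in knockout samples will count as expression when the control without reverse transcriptase is blank.

Unless these cells are shown to lack both mouse and human CFTR, similar responses will not be reported as evidence that CFTR is dispensable, regardless of sample size.

For the loss-of-function question, we will first try Cftr-null, F508del or G551D donors verified to carry no rescue transgene. This excludes the confound, though an altered particle response is not assured. Because complete knockouts frequently die early of intestinal obstruction, this arm will begin as a small pilot, and conclusions about CFTR loss will be built on it.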